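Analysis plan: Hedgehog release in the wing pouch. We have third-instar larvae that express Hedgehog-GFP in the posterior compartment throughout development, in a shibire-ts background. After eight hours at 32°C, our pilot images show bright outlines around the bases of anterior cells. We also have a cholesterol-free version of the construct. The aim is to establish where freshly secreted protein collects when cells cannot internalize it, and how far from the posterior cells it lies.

The main design decision is to start expression and the block together. The pilot discs already held a gradient, so their basal outlines could reflect redistributed old protein or a larger total dose. Newly induced Hedgehog is expected to form apically biased puncta, some basolateral, without basal membrane buildup. Reusing the pilot's focal plane would miss much of it.

1. We will add Gal80ts and supply wild-type Dynamin and a fluorescent marker in producing cells. Larvae will move from 18°C to 32°C for 8 or 24 hours, with uninduced, unblocked and constitutively expressing controls.
2. We will fix promptly, since minutes at room temperature may partly release the block.
3. Stacks will span the whole epithelium and lumen at 0.5 µm spacing. XZ projections will guide the choice of display planes and help identify any expressing peripodial cells.
4. Intensity and volume thresholds will be set so that uninduced discs yield few particles, starting from a minimum volume of 0.03 µm³. Cholesterol-free protein will be described without counting, because its apical and luminal signal is too continuous.
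5. We will measure each particle's shortest three-dimensional distance to the marked source and divide binned counts by that disc's total before averaging. Comparisons will use per-disc medians, 90th percentiles and fractions within the roughly 8 µm high-Patched stripe. The block may lengthen the tail while barely moving the median.
6. Particles will be scored against cortical phalloidin and Patched in orthogonal views, since puncta need not be endosomes. An effective block should leave nearly all at cell surfaces, with no cytoplasmic Patched-positive Hedgehog particles. Continuous basal labelling will prompt a check for leaky expression at 18°C.

The expected apical bias is qualitative and rests on limited evidence, so we will check it in every stack. Conclusions will concern where tagged, Gal4-driven protein accumulates. They will not establish its route, particularly as fixation can destroy thin basal protrusions.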